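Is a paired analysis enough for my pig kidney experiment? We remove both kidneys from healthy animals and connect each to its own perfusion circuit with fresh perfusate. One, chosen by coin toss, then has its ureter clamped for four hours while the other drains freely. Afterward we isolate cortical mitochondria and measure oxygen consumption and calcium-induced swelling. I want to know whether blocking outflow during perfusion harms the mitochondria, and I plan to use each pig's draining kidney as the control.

Yes, the paired analysis is right for this experiment.

The opposite kidney becomes a doubtful control when an animal lives with one ureter obstructed. It takes on extra filtration and receives the same circulating signals as the injured kidney, and after two weeks in mice its mitochondria can be substantially impaired. Subtracting one side from the other then cancels the shared damage, so sham-operated animals are needed.

Your kidneys were on separate circuits before the clamp went on. They share no blood, nerves or workload, so clamping one cannot affect the other. Both experience removal and perfusion, which is exactly the background you want to subtract. You can proceed as planned.

1. Keep ischemia time, temperature and perfusion settings alike within each pair. Isolate the two preparations together and assay them at equal protein concentration.
2. Measure respiration with pyruvate plus malate and with succinate plus rotenone, since a defect may show with only one.
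3. Report absolute absorbance at 520 nm as well as the fractional calcium response, (initial − final)/initial. The fraction alone conceals differences present before calcium is added.
4. Include EGTA and cyclosporin A controls before attributing low absorbance to permeability transition, because preparation purity also changes scattering. Compare mitochondrial recovery as well.
5. Calculate d = clamped − draining for each pig and endpoint. Report the 95% confidence interval as mean(d) ± t × SD(d)/√n, where n is the number of pigs and t has n − 1 degrees of freedom. Average technical replicates first.

An interval that excludes zero supports an effect of clamping. A narrow interval around zero argues against a meaningful effect, while a wide one leaves the question open. Your conclusion applies to four hours of obstruction in an isolated kidney, and it needs no additional group of animals.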